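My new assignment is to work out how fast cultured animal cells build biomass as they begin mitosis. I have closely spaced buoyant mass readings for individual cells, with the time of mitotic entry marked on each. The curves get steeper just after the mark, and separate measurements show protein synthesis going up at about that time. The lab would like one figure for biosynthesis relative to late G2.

I cannot take that figure from these curves alone. Mitotic swelling may bring in enough solute to explain the steepening, even with translation rising too. I need to weigh cells again with vehicle or EIPA, starting at 10 µM, and verify suppressed swelling and normal G2 growth. I also need O-propargyl-puromycin labelling in both conditions. If translation holds, I will report the inhibited mitotic-to-G2 ratio of mass-normalised slopes and call any lost excess swelling-associated. If it drops, I cannot separate them. Evidence for this control is limited, so my own checks count.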